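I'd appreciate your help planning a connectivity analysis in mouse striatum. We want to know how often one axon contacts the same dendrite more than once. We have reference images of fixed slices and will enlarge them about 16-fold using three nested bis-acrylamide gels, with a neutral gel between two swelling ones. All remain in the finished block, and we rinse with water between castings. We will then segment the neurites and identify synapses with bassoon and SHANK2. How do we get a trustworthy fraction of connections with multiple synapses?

Your three uncleaved gels have only water rinses between them. Those rinses leave behind network-bound vinyl groups from partly reacted bis, through which each new gel can graft onto the earlier ones. Grafting may reduce expansion or make it patchy. If a thin axon then gets segmented as two, a repeated contact can be scored as two single contacts, so settle the preparation first.

1. Form the initial acrylamide/acrylate gel at about 0.075% bis, denature, and swell it to about four times its width in water.
2. Eliminate the leftover vinyl groups with 0.2% ammonium persulfate and 0.2% TEMED in pure water. Leave out all monomer, and allow 2.5 hours at 37 °C with gentle mixing.
3. Prevent early gelation by washing in water for 30 minutes at 37 °C, followed by 30 minutes at room temperature.
4. Label the synapses and return the gel to water to re-expand.
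5. Set the neutral acrylamide gel throughout. Expect to lose about half the width in the ionic monomer if you omit it.
6. Repeat steps 2 and 3 for this gel's vinyl groups. Check both fluorescence channels, since faded labels would also lower your counts.
7. Introduce the last swelling mixture, polymerize, and expand in water.

Track landmarks to obtain total expansion, which is the enlargement remaining at final gelation times the later swelling. Contraction during infiltration suggests weak stabilization, whereas poor later swelling suggests grafting, surplus bis or poor acrylate. Test quenching before sacrificing gel strength by reducing bis.

Some recipes work without quenching, and its own effect is poorly quantified. Prepare adjacent slices both ways and assess scale, distortion after registration and neurite continuity. The corrected distance between bassoon and SHANK2 should be near 150 nm.

Then segment, proofread, and divide the number of axon–dendrite pairs sharing at least two synapses by the number sharing at least one within your volume.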